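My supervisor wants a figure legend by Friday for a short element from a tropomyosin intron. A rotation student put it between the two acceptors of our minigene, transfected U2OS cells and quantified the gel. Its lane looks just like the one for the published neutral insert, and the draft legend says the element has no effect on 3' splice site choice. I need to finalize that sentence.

Matching lanes could mean both inserts work. A sequence picked for lacking exonic enhancers and silencers may still hide an intronic element that suppresses the intron-proximal acceptor. I'll write "indistinguishable from this insert, with activity unresolved."

To resolve it, I'll check the control and its junctions against conserved intronic motifs too, then run six to nine unrelated, similarly screened, length-matched controls in triplicate, since even motif-free ones sometimes shift splicing. After openly reclassifying any whose motif explains their shift, I'll compare my element's distal / (distal + proximal) with the others' mean and spread.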